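A hasty reader credits a slow fluorescence rise entirely to a competitor leaving the protein KRas and a glowing probe replacing it. Yet the protein can produce its own slow rise, probably by gradually becoming able to bind. Omitting that step should inflate the competitor's fitted binding rate.

Similarly, when the forensic DNA program MaSTR assumes one contributor too many, its Simple likelihood ratio favours people who contributed nothing, probably because the spare contributor offers more chances to match. Both models pass an assumption's error to their estimates.

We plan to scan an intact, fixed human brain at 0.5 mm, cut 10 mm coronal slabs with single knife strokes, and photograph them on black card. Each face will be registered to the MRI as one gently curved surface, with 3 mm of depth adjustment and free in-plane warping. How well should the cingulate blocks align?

The surface's shape is prescribed, and whatever a prescription gets wrong, the adjustable terms try to absorb.

| Case | Imposed | Takes the error |
|---|---|---|
| KRas | All protein ready to bind | Binding rate |
| DNA | Contributor count | Likelihood ratio |
| Slab | One shallow surface | In-plane warp |

Expect convincing outlines, but possibly cingulate tissue matched at the wrong depth. One stroke need not give one smooth MRI surface, because the fissure opens or closes and the hemispheres probably slide front to back.

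Register twice, with a 3D mask for each hemisphere. After rigid, affine and in-plane stages, optimize all three displacement components together at about 32 control points, allowing for depth shifts of about 6.5 mm. Blend the mappings across the midline and check independent landmarks, since support for blending is only visual.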